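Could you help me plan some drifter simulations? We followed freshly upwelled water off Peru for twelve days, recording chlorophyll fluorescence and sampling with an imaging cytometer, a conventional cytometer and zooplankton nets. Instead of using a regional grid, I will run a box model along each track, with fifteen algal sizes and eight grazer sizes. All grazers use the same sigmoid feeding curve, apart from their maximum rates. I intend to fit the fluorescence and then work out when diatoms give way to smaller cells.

The same chlorophyll record can come from very different communities, and the way grazers behave at low food helps decide which one a model produces. That applies in a drifting box too. Your common sigmoid may protect tiny cells so well that the diatom phase never appears.

1. Before fitting, replace it with thresholds that grow with grazer volume V, in µm³: T = 0.012·V^0.27 mmol C/m³. Small grazers can then crop small algae while diatoms build up.
2. Add up each grazer's prey, weighted by size preference, as F. Its usable food is X = max(F − T, 0).
3. Distribute specific ingestion, gmax·X/(X + k)·(1 − exp(−ΛX)), over those prey. Use your maximum rate for gmax, your half-saturation constant for k, and Λ = 1 m³/mmol C.
4. Repeat identical tracks with 0.025 replacing 0.012, and with one threshold for everyone.
5. Select using cytometer-derived group carbon and the ratio of zooplankton to algal carbon, then read off the transition.

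The scaling has little experimental backing, so your samples are an essential check. Your biggest diatoms may still disappear.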